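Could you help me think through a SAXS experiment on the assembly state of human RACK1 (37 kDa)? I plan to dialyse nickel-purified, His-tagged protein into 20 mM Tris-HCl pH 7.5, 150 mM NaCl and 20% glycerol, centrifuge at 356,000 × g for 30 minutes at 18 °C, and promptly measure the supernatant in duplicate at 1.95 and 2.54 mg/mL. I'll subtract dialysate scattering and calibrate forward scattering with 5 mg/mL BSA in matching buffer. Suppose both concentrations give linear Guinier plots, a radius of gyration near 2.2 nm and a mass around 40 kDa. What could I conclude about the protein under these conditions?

The first thing I would consider is whether aggregates survive the spin or form afterwards, since forward scattering reports a weight-average mass. If just 1% of the protein were present as 20-mers, the apparent mass would rise by about 19%. Your result leaves little room for that: 40 kDa is only 8% above the monomer mass, 2.2 nm suits a compact propeller of this size, and both Guinier plots are linear. Aggregates would also bias the result upwards, so they could not make a dimer look like a monomer.

The opposite worry is that the spin removes real oligomers. Allowing for the viscosity and density of 20% glycerol, I estimate roughly that a monomer travels 1 mm in 30 minutes and a dimer 1.5 mm. Small oligomers would therefore largely remain, although large assemblies could pellet. Measuring the concentration before and after spinning tells you how much was lost, and the latter value is the one to use for the mass.

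The BSA calibration is also approximate, because BSA often contains some dimer and concentration measurements carry error. Matching the buffer largely cancels glycerol's effect on contrast, leaving a rough uncertainty of 10–20%. Mistaking a 74 kDa dimer for 40 kDa would require almost a twofold error, and the radius of gyration, which does not depend on this calibration, also points to a monomer.

You could conclude that soluble His-tagged RACK1 is predominantly a compact monomer in this buffer at about 2–2.5 mg/mL, or roughly 50–70 µM. The difference between 40 and 37 kDa is within error. A small oligomer fraction remains possible, and two such similar concentrations say little about weak association at higher concentrations, but neither limit undermines the monomer assignment.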